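Why might even a strong acid miss its target? Brief trifluoroacetic acid treatment prepares several bacteria well for protein analysis, yet Staphylococcus aureus yields far fewer identified peptides than it does when smashed with beads. Possibly its wall stays partly intact.

Likewise, an hour in sulfuric acid leaves some coarse cellulose powders partly undissolved, probably because the liquid enters them slowly, and their glucose content reads low. In each case, material that seems to be out of reach gets counted as missing.

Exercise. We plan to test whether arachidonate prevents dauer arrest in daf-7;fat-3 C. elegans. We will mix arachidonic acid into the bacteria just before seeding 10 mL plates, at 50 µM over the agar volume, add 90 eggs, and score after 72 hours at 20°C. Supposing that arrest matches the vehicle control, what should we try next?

Solution. This reagent, too, is applied outside and needed inside, and anything that restricts entry shrinks the response. The worm's membranes correspond to the wall or the packed powder, so we might dismiss a lipid that scarcely arrived.

Living worms cannot be broken open, but the supplement can be changed. Under these conditions methyl arachidonate reduces dauers where the free acid fails, presumably because it crosses membranes better. The sodium salt would probably fail too, since it becomes the same species as the acid in buffer. Mix 5 µL of 100 mM methyl ester in ethanol into each plate's bacteria immediately before seeding, with matched ethanol controls. If arrest persists, measure arachidonate or its products in washed worms before accepting the negative.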